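When inhibiting BMP signalling in zebrafish with dorsomorphin, it is natural to leave the chorions on, since young embryos are fragile and small molecules are expected to pass through. With water-dissolved dorsomorphin dihydrochloride, however, dorsalization is greatly reduced in embryos that keep their chorions. This loss of effect is less certain than the drug's activity in dechorionated embryos.

In dechorionated wild-type Tübingen embryos, 10 μM from late blastula causes moderate dorsalization. At 85% epiboly, the strong aldh1a2 domain extends towards the ventral midline, ventral cyp26a1 expression is absent, and the domain of high zulu expression is smaller.

Why intact embryos respond less isn't established. The chorion might limit drug access, or the removal procedure might make embryos more sensitive. Dosing dechorionated embryos works in either case.

1. Dissolve dorsomorphin dihydrochloride to 10 mM in water and store aliquots at −80°C.
2. Dechorionate the embryos before dosing, using the same method and handling for treated and control groups.
3. Incubate them in 10 μM drug from late blastula onwards, and give controls the same volume of vehicle.
4. Confirm dorsalization at 85% epiboly by in situ hybridization for aldh1a2 and cyp26a1. Score the ventral cyp26a1 domain specifically, because the gene is also expressed in the margin and anterior neurectoderm.

The concern about chorions applies to the water-dissolved salt at this dose and stage. Whether it extends to free-base dorsomorphin in DMSO, other BMP inhibitors, or other strains and species isn't established. Don't assume that adding DMSO, raising the dose or starting earlier will substitute for removing the chorions. Where a compound and protocol already give the expected phenotype in intact embryos, there is no reason to change them.

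If you need to keep chorions on, or are trying another formulation, split one clutch into intact and dechorionated groups and give each either drug or vehicle. Compare elongation at early somite stages and tail defects at one day. Leaving chorions on is reasonable if both drug groups are clearly and equally dorsalized and the controls are normal.

If intact embryos show little or no dorsalization with dorsomorphin dihydrochloride, don't conclude that the drug is inactive or that BMP signalling is unimportant for your process. Repeat the treatment at 10 μM with the chorions off before you raise the dose or accept the negative result.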